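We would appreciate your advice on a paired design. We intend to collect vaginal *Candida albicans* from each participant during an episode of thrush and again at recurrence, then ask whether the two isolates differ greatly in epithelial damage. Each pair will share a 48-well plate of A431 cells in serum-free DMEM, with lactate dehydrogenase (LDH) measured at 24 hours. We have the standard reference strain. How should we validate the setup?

Most people would run the reference alone and proceed once it caused damage. That strain is too vigorous to validate detection of yours. It forms hyphae in shaken, serum-free DMEM, where vaginal isolates can stall as yeasts or short germ tubes. Anecdotally, they can also look harmless in DMEM damage assays, and pairing won't help if both readings are at baseline.

Most filament in buffered RPMI-1640, so I'd start there if your monolayers tolerate it, and check whether it actually improves detection.

Serum-starve confluent cells overnight and count one well. Infect with two or three pairs and the reference, under CO₂, in RPMI and DMEM without serum or phenol red. Use one yeast per 100 cells and one larger inoculum. Reserve uninfected and full-lysis wells in each medium, examine hyphae at 4 and 24 hours, and collect supernatant for LDH at 24 hours.

DMEM can stay if both media give clear, similarly ordered signals, or if the larger inoculum rescues it without saturating the reference. If damage appears only in RPMI, run every pair in RPMI.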